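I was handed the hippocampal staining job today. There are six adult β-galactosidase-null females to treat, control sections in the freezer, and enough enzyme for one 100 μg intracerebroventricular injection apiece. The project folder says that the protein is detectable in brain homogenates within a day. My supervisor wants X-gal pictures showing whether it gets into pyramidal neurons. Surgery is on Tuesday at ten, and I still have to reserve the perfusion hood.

Wednesday is tempting, but a homogenate cannot tell me which cells hold the enzyme. At one day I should expect mainly perivascular staining, with neurons showing up at about two. I could spend all six mice on a false negative.

I'll book Thursday from ten for four mice, allowing each a full 48 hours. The evidence for that onset is slim, so I'll hold two until Friday as a check. If Thursday's sections show only vessels, I'll wait for the later pair before doubting the injection or the dose.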